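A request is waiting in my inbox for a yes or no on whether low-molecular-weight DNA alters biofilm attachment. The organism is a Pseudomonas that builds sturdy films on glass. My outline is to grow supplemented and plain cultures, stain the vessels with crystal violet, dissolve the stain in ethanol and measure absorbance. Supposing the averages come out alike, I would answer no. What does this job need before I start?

It needs me to keep the glassware. In sturdy Pseudomonas films on glass, growth with this DNA raises the amount of dye that ethanol leaves behind, yet the ethanol readings look much like the controls. Extra replicates would only repeat that bias. So after reading the ethanol, I will drain all the vessels, controls included, elute them for an hour in 10% v/v acetic acid and read at 570 nm. I will compare the groups within each solvent, and my answer will wait until I have both sets of numbers.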